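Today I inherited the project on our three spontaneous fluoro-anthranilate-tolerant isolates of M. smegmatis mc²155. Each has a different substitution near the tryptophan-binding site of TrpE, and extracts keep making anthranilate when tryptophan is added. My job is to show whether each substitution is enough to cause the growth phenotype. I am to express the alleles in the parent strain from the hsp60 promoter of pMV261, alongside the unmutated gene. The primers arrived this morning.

These enzymes evidently escape feedback, and hsp60 would express them in DH5α too. I could end up with the control plasmid and none of the mutants, even on LB and without cloning the partner subunit. I will therefore send the mutant ligations straight into mc²155.

That means making electrocompetent cells first. I will clone directionally, desalt into water, and pulse at 2.5 kV, 25 µF and 1,000 Ω in 0.2 cm cuvettes. Yields will be low, so every drop goes onto 25 µg/mL kanamycin for three to five days. A vector-only plate will tell me how hard to screen.

Junction PCR will distinguish my insert from chromosomal trpE. For digests and sequencing of the promoter and full gene, I will use PCR products, which keeps E. coli out of verification as well. Then I can compare fluoro-anthranilate tolerance without tryptophan, expecting the unmutated construct to match empty vector.

The toxicity explanation has little direct support, so I will spare a little of each ligation for DH5α to see whether it rejects my alleles.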